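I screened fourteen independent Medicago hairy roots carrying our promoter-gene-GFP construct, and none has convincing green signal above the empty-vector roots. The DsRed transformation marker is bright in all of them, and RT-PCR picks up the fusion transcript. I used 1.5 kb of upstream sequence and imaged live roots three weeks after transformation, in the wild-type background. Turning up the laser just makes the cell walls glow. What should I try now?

Most likely the fusion is made at levels below root autofluorescence. With fourteen DsRed-positive roots, screening more is unlikely to help. I'd run an anti-GFP blot next, enriching with GFP affinity beads from pooled roots and including empty-vector and free-GFP controls. Also confirm the fusion's reading frame and that your RT-PCR had a no-RT control.

- If the protein is full length, improve detection. Collect a narrow band around 500 to 530 nm or use spectral unmixing, and image young roots. Anti-GFP immunostaining with a far-red secondary avoids most wall glow. For secreted or vacuolar proteins, switch to mCherry and change the marker, because acidity quenches GFP.
- If there's no protein, expression may be restricted or the promoter incomplete. Test promoter-GUS, check the expression atlas for the right cells and conditions, and try about 3 kb upstream with native introns and terminator. A symbiosis gene may need rhizobia or mycorrhizal inoculation first.
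- If you see mainly free GFP, the fusion is being cleaved or degraded. Move the tag, keeping clear of targeting signals.

Build a ubiquitin-promoter version in parallel. Signal there points to your promoter and gives a provisional localization. If a mutant is available, transform it too, since rescue shows that the fusion works even when you can't see it.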